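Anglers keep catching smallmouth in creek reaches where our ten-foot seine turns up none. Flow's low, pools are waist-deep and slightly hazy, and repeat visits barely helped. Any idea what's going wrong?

Your seine is most likely the problem. Smallmouth easily dodge a ten-foot net in waist-deep pools, so repeat visits just repeat the miss.

Snorkel instead if you can see more than about 1 m horizontally underwater. Slight haze hurts seining too, and bass that avoid nets often stay visible. Move upstream at about 2 m per minute in good daylight, before any netting, and visit each reach twice.

- If it's too murky, block both ends of the pool and use a 20 to 30 foot bag seine, six feet deep, keeping the lead line down.
- If they're holding under rootwads or ledges, electrofish tight to cover, preferably with a barge at that depth.
- If anglers fish different spots or hours, ask where and when, and match them.

The quickest check is to snorkel a pool or fish it for 30 minutes with small jigs, then seine it. Finding bass the seine misses points to the gear. Timed angling also makes a good fallback. Meanwhile, record your zeros as nondetections.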